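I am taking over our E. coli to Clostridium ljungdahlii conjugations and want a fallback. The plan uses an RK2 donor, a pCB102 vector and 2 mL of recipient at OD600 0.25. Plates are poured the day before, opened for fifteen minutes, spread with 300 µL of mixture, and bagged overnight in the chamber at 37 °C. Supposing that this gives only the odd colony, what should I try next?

The usual suspect would be the replicon, but pCB102 is already a good choice for this species. What strikes me is that a process requiring sustained contact is being run under conditions that conserve water. As long as cells have liquid to move in, pairs can probably come apart before they finish. A thirsty surface would tend to pin them side by side.

Our agar will be nearly as wet as when it was poured, because fifteen minutes is unlikely to affect more than its surface. We then add 300 µL and trap it with a bag. Whatever the exact mechanism, moisture reduces transfer into this organism. We also start with a twentieth of the usual working amount of recipient, for an event that happens in roughly two cells per million. I could waste a month rebuilding a vector that was never at fault.

So my next attempt will have less water and more cells. I'll leave rich, antibiotic-free plates inverted and unsealed at 37 °C for two days, then let them become anaerobic. I'll concentrate 40 mL each of recipient and donor into about 100 µL altogether, spread that, and give it 12–20 hours unbagged to dry right down.

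The evidence for the size of the gain is thin, so I'll also split one mixture across fresh and dried plates, at 100 and 300 µL, with equal cell numbers in triplicate. Whichever treatment gives the most transconjugants per recipient goes into our protocol, with its drying time specified.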